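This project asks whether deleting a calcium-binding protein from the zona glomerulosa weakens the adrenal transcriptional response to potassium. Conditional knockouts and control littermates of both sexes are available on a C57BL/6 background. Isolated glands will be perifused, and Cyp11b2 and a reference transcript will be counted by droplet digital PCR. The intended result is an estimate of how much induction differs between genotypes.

**Primary population.** The genotype comparison will be made in females. Their tissue approximately doubles Cyp11b2 under the stimulus below, whereas male tissue is not expected to respond. Male knockouts and controls could therefore look identical even if the protein were essential for induction. A balanced, pooled analysis could shrink the effect by about half. Digital counting cannot recover a response that never occurred.

**Sample generation.**

1. Eight-week-old females will receive chow containing less than 0.02% potassium overnight. This follows the working procedure, although the need for it has not been tested.
2. Adrenals will be cleaned of fat and quartered, with each gland kept separate.
3. Fragments will equilibrate for 30 minutes in carbogen-gassed medium containing 3 mM K+, at 37°C and 0.15 mL/min.
4. Both genotypes will then receive vehicle for 60 minutes. An additional control-genotype group will receive 10 nM tacrolimus, which should eliminate induction.
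5. With treatment maintained, one gland per mouse will receive 5 mM K+ for 90 minutes while its partner remains at 3 mM.

**Endpoint.** For each gland, R is Cyp11b2 copies divided by reference copies. Each mouse contributes L = log2(R stimulated / R unstimulated). We will compare mean L between genotypes and report the difference with its confidence interval.

**Pilot and sample size.** About six vehicle-treated control females will be run first, and should give L near 1. Their standard deviation, s, sets the group size at roughly 16s²/d² for 80% power to detect a difference of d log2 units. If induction fails, we will verify sex and diet before altering the stimulus.

**Males.** Evidence for their lack of response is limited, and stronger or longer stimulation might work. Male genotypes will be compared separately, and only after an effective stimulus has been established with females alongside as positive controls.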